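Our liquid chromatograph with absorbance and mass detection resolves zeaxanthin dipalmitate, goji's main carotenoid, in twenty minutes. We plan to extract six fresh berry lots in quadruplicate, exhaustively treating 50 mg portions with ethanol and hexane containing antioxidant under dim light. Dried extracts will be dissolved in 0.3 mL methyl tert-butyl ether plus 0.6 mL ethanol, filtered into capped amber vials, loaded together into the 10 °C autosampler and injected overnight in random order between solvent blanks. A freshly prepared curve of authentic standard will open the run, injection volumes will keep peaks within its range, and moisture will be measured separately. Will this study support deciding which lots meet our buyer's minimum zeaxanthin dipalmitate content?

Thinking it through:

Twenty-four extracts at twenty minutes each take eight hours, or about sixteen with a blank between each, so our last vials wait a long time. Oxidation and isomerization come to mind, but antioxidant, dim light, amber glass and cooling should keep both modest. The ether is volatile and could concentrate the samples, though little should escape from cold, capped vials that are pierced only once.

Cooling also lowers solubility, and the final solvent is two-thirds ethanol. Zeaxanthin dipalmitate has both hydroxyls capped with sixteen-carbon chains, making it a large, waxy molecule that dissolves well in ether or hexane and poorly in alcohols. If the berries hold around a milligram per gram, we have roughly 50 micrograms in 0.9 mL, alongside other extracted lipids. That could dissolve at the bench, pass the filter, and then slowly crystallize or deposit on the glass at 10 °C. We cannot fix the solubility limit from these facts, but we have no assurance of being below it.

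Would we notice? The needle would sample the remaining liquid and give a clean, smaller peak with the correct mass. The standards run fresh, so they escape the wait, and blanks only reveal carryover. Smaller injections keep peaks on the curve without lowering the concentration in the vial. Random order spreads the loss among lots but leaves their means low, with the richest potentially losing most. Against an absolute minimum, we could reject a lot that really passes.

As written, the study cannot safely support that decision, because precipitation during the wait is a credible risk, though not a certainty. We should keep the dried extracts frozen under nitrogen, then dissolve and filter each at room temperature just before its injection, spreading the work over daytime runs with fresh curves. We should also run one rich extract alongside a portion diluted in ether-rich solvent before filtering, to confirm that it dissolves completely. Then we can judge the lots against the buyer's limit.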